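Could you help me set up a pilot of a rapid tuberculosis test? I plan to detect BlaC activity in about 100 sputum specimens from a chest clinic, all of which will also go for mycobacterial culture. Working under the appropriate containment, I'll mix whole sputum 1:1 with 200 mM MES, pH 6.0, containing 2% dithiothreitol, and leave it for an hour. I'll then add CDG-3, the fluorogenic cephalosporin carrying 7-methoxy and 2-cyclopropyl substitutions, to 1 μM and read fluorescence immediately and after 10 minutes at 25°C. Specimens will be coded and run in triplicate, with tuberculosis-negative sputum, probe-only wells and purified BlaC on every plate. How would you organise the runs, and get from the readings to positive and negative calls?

The probe's substitutions matter because sputum often contains other bacteria with β-lactamases that would cleave an ordinary cephalosporin. The 7-methoxy and 2-cyclopropyl groups strongly disfavour the common enzymes, while BlaC's unusually accommodating active site accepts them. With a ten-minute read, CDG-3 is a sensible choice, and your culture-negative specimens will show the specificity in practice.

Split each specimen for culture before adding buffer. Run about 20 specimens per 96-well plate in randomised positions, with all controls in triplicate and the operator blind to clinical results. Keep liquefaction to an hour, mix well before dispensing, and fix the gain, temperature and interval between probe addition and reading.

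For each well, subtract the initial reading from the ten-minute reading, which removes that specimen's starting fluorescence. Then subtract the mean probe-only change and take the median of the triplicate. Accept a plate only if purified BlaC and the negative controls fall within preset ranges.

Set the cutoff beforehand using a separate panel of perhaps 20 tuberculosis-negative sputa, for example at their mean corrected increase plus three standard deviations. Call specimens above it positive and the rest negative. Repeat those whose replicates straddle it once, and report any still unresolved as indeterminate.

Lock the calls before unblinding, then compare them with culture confirmed as M. tuberculosis complex. Report sensitivity and specificity with 95% confidence intervals, listing contaminated cultures separately.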